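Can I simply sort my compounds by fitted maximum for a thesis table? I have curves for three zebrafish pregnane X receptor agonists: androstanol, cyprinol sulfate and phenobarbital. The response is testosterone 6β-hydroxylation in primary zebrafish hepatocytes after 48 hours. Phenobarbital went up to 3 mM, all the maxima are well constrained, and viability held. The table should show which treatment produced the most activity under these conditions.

Yes, sort them by fitted maximum. Trouble arises when receptor reporter maxima stand in for hepatocyte activity, because steroids and bile salts can underperform in liver cells, possibly through metabolism. Your curves already measure enzyme activity in hepatocytes, and you took phenobarbital high enough to capture its effect. List each maximum with its confidence interval across independent preparations, and give the half-maximal concentration in a separate column. State the substrate and exposure time in the caption, and report the order you obtained.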